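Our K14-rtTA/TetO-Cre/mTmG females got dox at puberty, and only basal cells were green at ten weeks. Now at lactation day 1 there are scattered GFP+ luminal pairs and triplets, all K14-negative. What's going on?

My best bet is dox-independent Cre activity in luminal cells during pregnancy. Pairs and triplets suggest recent recombination, since cells labeled before alveolar expansion should often leave larger patches. I'd consider three explanations, in this order:

1. The system leaks. K14-rtTA/TetO-Cre can fire without dox during pregnancy, even when virgin labeling is strictly basal. A brief burst labels a cell permanently, with no need for lasting K14 expression. The rate is uncertain, so measure it in never-induced, triple-transgenic littermates of the same parity at lactation day 1. Compare clusters per amount of epithelium, using mice as replicates. A similar frequency largely settles it, and clusters in mice lacking rtTA implicate TetO-Cre itself. Until then, report yours as probable leak.

2. A few luminal cells were labeled at puberty and missed. Sections can easily overlook 0.1%, which pregnancy then makes visible. Run flow at ten weeks with CD24/CD29 or EpCAM/CD49f, collecting at least 50,000 luminal singlets, and sort any GFP+ events onto slides to exclude doublets. If they're real, shorten or reduce the dox pulse.

3. Basal cells really produced luminal progeny. They can after transplantation or luminal damage, but generally stay unipotent through normal pregnancy. It becomes credible if clusters exceed the never-induced background and the flow is clean. Then label luminal cells almost completely with K8-rtTA, with its own no-dox control, and see whether unlabeled cells dilute them. Being K14-negative doesn't distinguish these explanations, because a converted cell would lose K14 too.

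Start with the tissue you have. Stain thick sections for K8 and K5 or SMA, and take confocal stacks through whole alveoli. Confirm that GFP outlines each K8+ cell, including its apical surface, because green myoepithelial processes can make their neighbors look labeled. Then score whether clusters touch GFP+ basal cells. Isolated clusters favor independent labeling, although contact means little if most basal cells are green. Residual membrane Tomato in the green cells is another useful clue, as it suggests recent recombination.

For the next round, use three or four females per group at ten weeks, mid-pregnancy and lactation day 1, with separately housed no-dox controls at every stage. If leak is substantial, or you want to claim bipotency, repeat with K5-CreERT2 and Confetti at clonal density, again with uninduced dams. Keep tamoxifen low and wait at least three weeks before mating, since it disturbs mammary development.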